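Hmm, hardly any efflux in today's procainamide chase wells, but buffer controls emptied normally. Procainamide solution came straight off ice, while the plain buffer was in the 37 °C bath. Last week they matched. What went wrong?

The cold procainamide solution is almost certainly the cause. Transporter-mediated efflux slows drastically near 4 °C, so you effectively added stop solution to those wells while the controls carried on at 37 °C. Today's comparison can't tell you anything about procainamide itself.

Repeat with both solutions made from the same buffer and held in the same bath for 15 minutes, checking the temperature in a spare tube. Keep the plate on a warm block, since small volumes cool quickly. If you want the stock on ice, dilute it at least 100-fold into warm buffer just before use, and add matching vehicle to the controls.

To confirm it on the same plate, run buffer and procainamide both warm and cold, in triplicate, at your usual time points. If both cold sets retain substrate and the warm pair behaves like last week, you have your answer. Include time-zero wells and measure both cells and medium to show that loading was equal.

If warm procainamide still blocks efflux, check the dilution and pH against last week's and make a fresh solution. Should that fail too, run a concentration series, because procainamide that enters the cells can compete for exit at high doses. Sample within the first minute or two as well, since differences in rate disappear once the wells have emptied.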